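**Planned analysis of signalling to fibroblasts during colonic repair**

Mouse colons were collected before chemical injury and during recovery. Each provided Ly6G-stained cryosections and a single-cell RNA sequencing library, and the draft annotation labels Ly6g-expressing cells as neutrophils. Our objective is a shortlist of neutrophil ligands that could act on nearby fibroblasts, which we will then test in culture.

Ly6G signal in these samples arises from two sources. Neutrophils carry it, but they are scarce in health and poorly recovered by dissociation. Distal absorptive colonocytes also express the RNA and protein strongly, even before injury, while proximal epithelium shows little or none. The draft annotation could therefore fill our shortlist with epithelial products.

Before inferring any interactions, we will redefine neutrophils as cells expressing Csf3r and Cxcr2 without Epcam or Krt8. Cells containing both Ly6g and Epcam will remain epithelial unless separate evidence marks them as doublets. S100a8 or Lcn2 alone will not establish identity, because inflamed epithelium can express them. Ligands will be drawn only from the redefined population, and if too few cells remain, we will report that.

Proximity to fibroblasts will be assessed on new sections from a fixed distance from the anus, using elastase-positive cells left after EpCAM-positive epithelium is excluded.

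Support for this expression pattern comes from few models, so we will verify it in our uninjured samples, where true neutrophils should be nearly absent.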